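Fluorescent ATP analogs are supposed to let us watch an enzyme work step by step. Yet a step can go missing, probably because the brightening from a shape change coincides with dimming as product leaves.

Or take mouse neurons given light stimulation and whisker input together. Well-tuned cells roughly add their two calcium responses, while others fall short, and nobody knows why. In either case, one number conceals unlike behaviours.

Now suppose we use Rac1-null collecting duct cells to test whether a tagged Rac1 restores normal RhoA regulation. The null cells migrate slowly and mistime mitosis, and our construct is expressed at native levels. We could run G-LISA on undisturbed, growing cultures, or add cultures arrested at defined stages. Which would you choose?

Ask what is being added together. Whenever a few responders are counted with many bystanders, their response shrinks. The enzyme's step is probably cancelled by an opposing signal, whereas our G2 cells, like those selectively suppressed neurons, are averaged with unaffected cells, so we must separate them before lysis. Otherwise, even a useless construct could appear to give normal RhoA activity.

So take the second route. In these cells, losing Rac1 raises RhoA activity in G2, and unsynchronized lysates can look normal despite high myosin phosphorylation. Give control, null and reconstituted cells about 9 µM RO-3306 for 16–20 hours, alongside asynchronous and thymidine-blocked dishes. Then lyse immediately, because null cells reach mitosis about fifteen minutes after washout, while controls take up to an hour.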